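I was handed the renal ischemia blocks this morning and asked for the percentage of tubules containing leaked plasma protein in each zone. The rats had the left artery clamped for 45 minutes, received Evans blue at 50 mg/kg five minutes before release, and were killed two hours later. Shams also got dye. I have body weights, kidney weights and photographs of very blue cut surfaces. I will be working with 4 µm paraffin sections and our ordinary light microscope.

My first thought is to count blue tubules, but what would that measure? In sections this thin, leaked dye can be invisible while blood in vessels stays blue. I could report almost no leak in a kidney soaked with albumin, and dropping the counterstain would not rescue me. Perhaps the light path is too short, or processing removes dye. Neither explanation is established. I need to detect albumin itself.

First I will review the photographs and calculate 100 × kidney weight / body weight. Blue parenchyma and a ratio above the shams will tell me which kidneys ought to stain.

Then I will cut serial sections. After dewaxing, retrieval and peroxidase quenching, I will apply rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Next come peroxidase-conjugated secondary at 1:400 for 50 minutes, DAB for five minutes and hematoxylin for one. I will adjust retrieval and dilution until shams show only light staining in vessels and small tubular droplets.

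Trapped red cells and heme casts can turn DAB brown unaided, so my no-primary and DAB-only controls must come from injured blocks.

On coded slides, I will count tubules with brown lumens or diffusely brown cytoplasm, leaving out vessel contents and reabsorption droplets. Each zone gets 100 × positive tubules / tubules examined. I will keep the corticomedullary boundary separate, since nearly everything there may be positive.

The dye still has a use on a neighboring unstained section. Blue red cells arrived during reperfusion, unstained ones were already there, and swollen vessels full of blue cells suggest trapping. Unstained glomeruli suggest failed reflow and tell me nothing about their barrier.

Finally, I will check my scores against gross color and weight. Support for the dye's invisibility is thin, so I will also match brown tubules to their unstained neighbors. My report cannot say when the albumin arrived or which capillaries it crossed.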